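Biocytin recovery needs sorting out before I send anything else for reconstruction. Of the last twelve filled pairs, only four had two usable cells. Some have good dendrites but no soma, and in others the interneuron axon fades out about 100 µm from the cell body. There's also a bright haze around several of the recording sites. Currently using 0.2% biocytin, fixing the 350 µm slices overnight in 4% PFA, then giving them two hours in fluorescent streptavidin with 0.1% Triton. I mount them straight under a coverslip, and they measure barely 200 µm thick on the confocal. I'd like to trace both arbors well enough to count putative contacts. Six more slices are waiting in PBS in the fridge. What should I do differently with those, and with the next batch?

Stain the six slices longer with more detergent, and mount them with spacers. That should help the fading axons and flattening, but missing somata and haze usually arise during recording.

For the waiting slices, I'd try this on two first:

1. Wash well, then permeabilise for two hours in PBS with 0.5% Triton.

2. Incubate in streptavidin at about 2 to 4 µg/ml with 0.3 to 0.5% Triton for 48 hours at 4 °C, rocking in the dark. Follow with at least four 30-minute washes.

3. Mount recorded side up in a non-hardening medium with a 300 to 350 µm spacer. Measure thickness before and after, since compression can create false contacts.

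For the next batch, change the recording too:

1. Missing somata have probably left with the pipette. Withdraw slowly along its axis, watching the capacitive transients disappear as an outside-out patch forms.

2. Haze is usually spilled biocytin. Use minimal positive pressure, approach promptly and avoid repeated attempts in one spot. If it persists, fill the very tip with biocytin-free internal.

3. Fine axons need time to fill. Hold cells for 20 to 30 minutes, then leave the slice perfusing for another 10 to 15 before fixing. Your overnight fixation is fine, and 0.2% is usually enough, but try 0.4% with osmolarity adjusted if fills stay faint.

4. Choose cells at least 50 µm deep, and photograph their positions so that you can identify them later.

Your existing stacks can tell you which axon problem you have. An abrupt bulb at the surface means it was cut, fading with depth suggests staining or imaging limits, and fading with distance even near the surface means poor filling. Slices that fade with depth are worth unmounting and restaining, then clearing if still dim.

Count contacts in individual optical sections, using a high-NA objective and roughly 0.3 µm steps, because projections exaggerate overlap.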